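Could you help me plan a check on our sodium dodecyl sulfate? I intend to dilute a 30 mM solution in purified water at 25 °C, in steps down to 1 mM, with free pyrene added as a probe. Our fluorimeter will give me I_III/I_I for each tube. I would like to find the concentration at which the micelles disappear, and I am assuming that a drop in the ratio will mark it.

Space your dilutions closely around 8 mM, where this surfactant's critical micelle concentration should lie, and read the drop just as you propose. Free pyrene moves from micelles into more polar water as the micelles disappear, which lowers I_III/I_I.

The direction needs rethinking when pyrene is attached as a pyrenylmethyl end group to poly(morpholine-2,5-dione) nanoparticles that are being hydrolysed. Those begin at a water-like ratio and rise, and with proteinase K they peak before degradation is complete. Your probe is unattached and dilution cleaves no bonds, so that problem does not arise.

1. Put equal portions of a pyrene stock into clean glass vials and evaporate the solvent. Use enough to give about 0.5 µM in the final samples, which keeps the probe constant and avoids appreciable excimer emission.
2. Add surfactant solutions at 1, 2, 4, 5, 6, 7, 8, 9, 10, 12, 15, 20 and 30 mM, in triplicate. Include pyrene in water alone. Use the same purified water throughout, because salt lowers the critical micelle concentration.
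3. Mix the samples and let them equilibrate overnight in the dark at 25 °C.
4. Excite near 335 nm and scan from 360 to 420 nm, with an emission slit narrow enough to resolve the bands. Subtract matching spectra recorded without pyrene.
5. Divide the third band, near 384 nm, by the first, near 373 nm. Expect a high plateau where micelles are plentiful, falling to roughly 0.6 in the most dilute tubes.
6. Plot the ratio against concentration. Draw one line through the steep region and another through the high plateau, and find their intersection.

Report that intersection as the critical micelle concentration, stating the temperature and how you located it. You can go ahead and treat the falling ratio as the loss of micelles.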